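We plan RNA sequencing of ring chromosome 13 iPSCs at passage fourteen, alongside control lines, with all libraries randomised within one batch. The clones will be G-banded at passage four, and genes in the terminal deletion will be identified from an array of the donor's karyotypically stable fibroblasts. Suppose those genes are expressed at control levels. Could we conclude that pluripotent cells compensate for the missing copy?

Most readers would ask first about a library batch effect, which your randomised single batch takes care of.

The weaker link is that copies are counted in one population and transcripts in its distant descendants. That works only if the chromosome passes down unchanged. Rings often don't, probably because sister chromatid exchange creates double-sized or interlocked circles that break or get left behind.

By passage fourteen, your cells may have discarded the ring and duplicated the normal chromosome 13. Such cells can dominate an iPSC culture within about eight to ten passages. The supposedly deleted genes would then have two copies, and you would be calling ordinary expression compensation. Other clones may keep a ring but lose more of its contents, so the labels can err in either direction.

You could not draw the conclusion from this design. Even stable fibroblasts and a ring in every metaphase do not establish dosage, which must be measured in each line at the passage studied. Harvest earlier if possible, and take DNA and RNA from the same cells. Run a copy-number array with SNP probes and calculate C = 2 × 2^L from each segment's log2 ratio L, calibrated against regions of known copy number. Two copies with loss of heterozygosity along all of chromosome 13 indicate a duplicated homologue. Argue for compensation only where expression is normal and the matched DNA still fits one copy.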